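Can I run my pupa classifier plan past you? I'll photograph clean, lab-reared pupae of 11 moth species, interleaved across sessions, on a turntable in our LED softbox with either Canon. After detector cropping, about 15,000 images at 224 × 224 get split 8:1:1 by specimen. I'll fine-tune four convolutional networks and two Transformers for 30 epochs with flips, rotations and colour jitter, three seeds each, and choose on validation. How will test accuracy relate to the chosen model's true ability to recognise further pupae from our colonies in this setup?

My first thought is whether the networks could recognise the photograph's circumstances instead of the pupa. For that to work, background, lighting or camera would have to track species. Your pupae are clean, they share a turntable and softbox, and species are interleaved across sessions, so lighting drift or the day's choice of Canon gives little clue to the label. Cropping removes most of the background, and colour jitter further weakens small colour casts. I don't see a useful shortcut there.

Splitting by specimen keeps different views of one pupa from appearing in both training and test sets. Choosing among the 18 runs may flatter the winner's validation score, but the test set plays no part in that choice. You'll have about 1,500 test images, and since views of one pupa are correlated, calculate the confidence interval by resampling specimens.

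Test accuracy should therefore be a fair, essentially unbiased estimate of how well the chosen model recognises further pupae from your colonies in this setup, within ordinary sampling error.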